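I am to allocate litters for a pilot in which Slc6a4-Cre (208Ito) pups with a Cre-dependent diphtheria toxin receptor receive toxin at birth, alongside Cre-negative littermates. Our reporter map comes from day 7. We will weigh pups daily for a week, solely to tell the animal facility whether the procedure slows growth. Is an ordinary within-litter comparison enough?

I notice that the map and the dose belong to different ages. Selectivity established in one setting can fail in another, as when a Legionella water test counts other bacteria that cloud its wells. This driver faintly labels cortical layer 6 at birth, though not on day 7, and toxin removes about half its Tbr1-positive neurons, probably directly. To attribute anything to the thalamus, I would need a birth map and daily death staining.

But the error requires me to assign an outcome to particular cells, and the facility wants the effect of the whole procedure. If layer 6 loss slows growth, that belongs in my answer.

I will compare genotypes within each litter, treat litter as a block, and choose the number of litters from our colony's variation in weight gain. No extra pups are needed for histology.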